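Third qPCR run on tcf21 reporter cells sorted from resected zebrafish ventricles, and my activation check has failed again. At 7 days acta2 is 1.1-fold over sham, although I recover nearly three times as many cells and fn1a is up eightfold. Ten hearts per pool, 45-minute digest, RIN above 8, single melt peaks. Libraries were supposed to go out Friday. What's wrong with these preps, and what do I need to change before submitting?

Probably nothing is wrong with your preps, and I would submit on Friday. Nearly three times as many cells and an eightfold rise in fn1a are good evidence of activation. The weak point is using acta2 as the pass criterion. Zebrafish tcf21 cells can proliferate and make matrix after resection without much of the α-SMA myofibroblast programme familiar from mouse infarcts. Any induction in a small subset would also be diluted in a bulk sort.

Before sending them, I would do the following:

1. Change the activation check to fn1a plus postnb or col12a1a, using leftover cDNA if you have primers. A rise would add reassurance, but I wouldn't delay to order them or run acta2 a fourth time.
2. Look over the existing sort files to confirm that sham and injured pools had the same gates and similar viability.
3. Confirm that each pool meets the facility's input requirement, and prepare libraries together from equal RNA amounts, ideally with at least three independent pools per condition.

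Keep the digest as it is, since your RNA is good and changing it now would introduce a batch difference. If myofibroblasts matter to your question, stain seven-day sections for α-SMA and the reporter while sequencing runs. That will show whether a small double-positive population sits at the wound.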